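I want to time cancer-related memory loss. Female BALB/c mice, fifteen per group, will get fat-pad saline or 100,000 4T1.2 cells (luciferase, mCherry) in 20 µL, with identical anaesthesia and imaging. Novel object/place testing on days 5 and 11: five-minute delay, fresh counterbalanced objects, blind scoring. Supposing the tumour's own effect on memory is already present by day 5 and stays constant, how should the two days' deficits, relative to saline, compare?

Luciferase and mCherry are foreign proteins in an immunocompetent mouse, and the two tests straddle the development of an adaptive response. T cells against the tags would be barely emerging on day 5 but could be well established by day 11. Could they add a late memory deficit that the saline group lacks?

To do so, they would have to add substantially to the inflammatory signals reaching the brain. The tags are small amounts of intracellular protein, and the response to them is concentrated in the tumour and its draining node. It offers little of the innate stimulation that makes endotoxin or infection disturb memory, and 4T1-derived tumours already drive strong systemic inflammation themselves. The likelier consequence of tag recognition is slower growth or reduced metastasis, and we have stipulated that the tumour's effect on memory stays constant. Any direct contribution should be too small to resolve with fifteen mice per group.

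Anaesthesia, imaging and familiarity with the arena are shared by both groups, while fresh objects limit carry-over between sessions.

The deficits should therefore be about equal on the two days. If saline mice scored, say, 68% and tumour mice 55% on day 5, I would expect roughly the same 13-point gap on day 11, allowing for sampling noise. In a repeated-measures analysis, that would appear as a group effect with little or no group-by-day interaction.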